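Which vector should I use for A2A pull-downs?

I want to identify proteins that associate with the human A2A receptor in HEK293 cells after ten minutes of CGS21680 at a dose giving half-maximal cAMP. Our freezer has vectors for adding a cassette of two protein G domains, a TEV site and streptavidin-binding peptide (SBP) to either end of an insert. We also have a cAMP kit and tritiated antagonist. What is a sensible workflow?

Use the N-terminal vector. A2A looks like a poor candidate for it, having only a short N-terminus and no signal peptide, but that fusion binds and signals like wild type.

The long tail is misleading. Hanging this roughly 20 kDa cassette there makes the agonist around 20-fold less potent, so a normally half-maximal dose would do very little. You would never notice with your radioligand, because antagonist affinity stays the same. Interference with Gs is the likely reason, though that is unproven.

Start by checking that your construct reads promoter, Kozak sequence and start codon, protein G twice, TEV site, SBP, then the whole receptor with its natural stop codon. That way the receptor keeps SBP for the second column.

Next, establish roughly three stable clones and some untagged controls. Get Kd and Bmax from antagonist saturation curves, and compare only lines with similar Bmax, since receptor reserve can make weak coupling look healthy.

The deciding test is a complete CGS21680 titration with your cAMP kit. A single saturating dose can miss lost potency. You want matching maxima and an EC50(tagged)/EC50(untagged) ratio no further from one than clone-to-clone scatter explains.

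Once a line passes, dissolve its membranes in 0.1–0.5% dodecyl maltoside at a detergent-to-protein mass ratio between 4:1 and 8:1. Spin out debris and bring the detergent to 0.1–0.2%. Load onto IgG beads, cut with TEV, transfer to streptavidin beads and elute with biotin. Run untransfected cells alongside to identify background proteins.

Check surface expression too. Even good lines contain immature receptor in the endoplasmic reticulum, so chaperone hits may have nothing to do with your stimulation.

Passing the cAMP test does not establish normal internalisation or modification. The evidence is also narrow: other C-terminal tags might be fine, and other receptors need both placements tested.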